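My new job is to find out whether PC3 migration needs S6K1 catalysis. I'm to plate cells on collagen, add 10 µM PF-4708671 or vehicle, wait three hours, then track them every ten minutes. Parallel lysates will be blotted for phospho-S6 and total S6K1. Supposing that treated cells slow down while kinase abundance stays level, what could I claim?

The design counts on removing one ability and preserving all the others, without testing any of those others. Abilities housed in one molecule are seldom so independent. I remember the fly receptor Robo3, where a swap meant to prevent cleavage removes binding to a partner that boosts surface levels. Poor signalling could make cleavage look necessary for quite the wrong reason.

My unintended loss could involve microtubules. This drug lowers tubulin acetylation in PC3 cells, as losing S6K1 does, possibly because acetylation relies on the dephosphorylated protein. Whether that would slow my cells is unknown, but if it did, I'd be overrating catalysis.

The fact to keep hold of is that PF-4708671 increases Thr389 phosphorylation while silencing the enzyme. Stress decreases both phosphorylation and activity, so I can claim neither a stress-like state nor preserved non-catalytic functions, only that the drug slows migration. I'll add phospho-Thr389 and acetylated and total tubulin to the blots, and measure nuclear and cytoplasmic S6K1. Then I'll track depleted cells with and without drug, and compare wild-type with kinase-dead rescue. If depletion slows them and kinase-dead protein restores speed, that would count against a need for catalysis.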